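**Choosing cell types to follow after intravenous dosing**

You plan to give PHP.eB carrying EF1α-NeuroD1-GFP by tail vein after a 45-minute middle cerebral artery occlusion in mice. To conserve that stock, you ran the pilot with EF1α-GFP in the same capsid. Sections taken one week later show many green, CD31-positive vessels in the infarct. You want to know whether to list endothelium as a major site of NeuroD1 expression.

Repeat the pilot with NeuroD1-GFP before deciding. PHP.eB enters through endothelium, which both stroke and cargo can alter, so matching capsid and promoter does not guarantee matching expression. Endothelium can approach half of labeled cells with GFP alone yet be barely represented with NeuroD1.

Inject stroke mice at the intended dose, route and time, alongside injured and healthy GFP-only controls. At days 3 and 7 and your endpoint, co-stain GFP, NeuroD1 and cell markers, and count each region separately. Evidence for this shift is limited, so let your own NeuroD1 counts decide.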